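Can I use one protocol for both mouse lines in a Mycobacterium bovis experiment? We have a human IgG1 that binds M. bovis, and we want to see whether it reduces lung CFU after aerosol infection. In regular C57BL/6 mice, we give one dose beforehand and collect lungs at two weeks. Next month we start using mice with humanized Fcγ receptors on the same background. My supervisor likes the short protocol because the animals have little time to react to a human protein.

**Best answer:** I would not assume the date transfers. With M. tuberculosis, FcγR-humanized mice can have lower lung burdens than regular C57BL/6 at two weeks even when given nothing, and the strains converge at around four. If M. bovis behaves similarly, your controls could be too low to show what the antibody does.

That pattern rests on thin evidence with the Erdman strain, so check it for your organism and colony. Put untreated mice of both lines through the same aerosol run, then collect seven or eight of each at two, three and four weeks. Use the earliest point where the humanized animals come close to the wild types and are comfortably above your detection limit.

If you cannot afford that, take about day 21 as a provisional choice. Dose the day before infection and top up on day 10, with 50 μg intraperitoneally each time as a starting amount.

As for your supervisor's concern, anti-human IgG usually takes four to five weeks to rise, even with repeated injections, so three weeks should be early enough. Save serum at baseline and harvest to confirm it.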